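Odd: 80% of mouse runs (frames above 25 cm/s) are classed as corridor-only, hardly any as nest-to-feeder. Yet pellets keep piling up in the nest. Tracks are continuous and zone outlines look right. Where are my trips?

Your trips are most likely in the corridor-only pile. Mice accelerate after leaving the nest and slow before the feeder, so frames above 25 cm/s capture just the middle of each journey. Plot a dozen runs with five seconds either side to confirm.

Then define trips on the full tracks, from leaving the nest to next entering the feeder zone, and likewise for returns. Require about half a second in each zone to suppress boundary jitter, and measure speed afterwards. Expect fewer trips than runs, since pauses split one journey into several.

If trips are still missing, check whether the tracked body centre stays outside the feeder zone while the mouse reaches for a pellet. If so, enlarge the zone by half a body length.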